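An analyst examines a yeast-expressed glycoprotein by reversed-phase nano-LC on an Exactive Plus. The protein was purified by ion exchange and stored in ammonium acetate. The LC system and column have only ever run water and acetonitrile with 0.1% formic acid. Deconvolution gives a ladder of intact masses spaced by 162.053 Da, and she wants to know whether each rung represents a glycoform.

An ion of mass M carrying z protons appears at M/z + 1.007, so added mass Δ shifts it by Δ/z. When trifluoroacetic acid is present, each bound molecule contributes 113.993/z, creating false glycoforms that can require collision-cell activation to remove.

Here, neither the sample nor the system has encountered that acid, so this term is zero. The observed shift, 162.053/z, corresponds to one hexose. She should therefore keep her usual acquisition and assign the rungs as glycoforms differing by one hexose, reporting the compositions as proposed.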